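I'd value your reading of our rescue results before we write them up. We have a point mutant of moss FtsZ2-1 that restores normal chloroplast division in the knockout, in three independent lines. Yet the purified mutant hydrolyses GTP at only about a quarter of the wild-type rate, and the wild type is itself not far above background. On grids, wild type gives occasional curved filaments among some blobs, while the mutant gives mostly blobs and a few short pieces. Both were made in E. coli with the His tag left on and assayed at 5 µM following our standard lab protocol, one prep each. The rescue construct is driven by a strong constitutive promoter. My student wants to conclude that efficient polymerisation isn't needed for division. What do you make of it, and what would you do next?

I wouldn't draw that conclusion yet. The rescue looks sound, but with wild type barely active and both samples full of blobs, the fourfold difference could simply reflect prep quality.

Get wild type working first. My best bet is your standard buffer, since Physcomitrella FtsZ2-1 aggregates at neutral pH or high salt, and sodium inhibits it. Purify in sodium-free glycine at pH 9.5, cleave the tag in case it interferes, gel filter and assay fresh. Alternatively, 5 µM may be near the critical concentration. Titrate 2 to 20 µM in 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM magnesium chloride and 5% glycerol at 25 °C, with 1 mM GTP for hydrolysis (expect it to be slow) or 5 mM for assembly. A void peak indicates aggregation, whereas activity rising above a threshold points to concentration. Then compare three preps of each, including pelleting with GTP versus GDP, since slow hydrolysis needn't mean poor assembly. A catalytically dead control will reveal contaminating GTPases.

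Rates at pH 10 may not reflect those in chloroplasts, and even a real defect could be masked in moss, either by overexpression or by coassembly with the remaining FtsZ isoforms. Blot your three lines against wild-type moss now, and test the purified mutant mixed with FtsZ1. The decisive experiment is a knock-in at the native locus, scoring chloroplast number and size, ideally with filament immunostaining.

If you must write now, say that the mutant restores division when expressed from a strong promoter, and leave the polymerisation claim out.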